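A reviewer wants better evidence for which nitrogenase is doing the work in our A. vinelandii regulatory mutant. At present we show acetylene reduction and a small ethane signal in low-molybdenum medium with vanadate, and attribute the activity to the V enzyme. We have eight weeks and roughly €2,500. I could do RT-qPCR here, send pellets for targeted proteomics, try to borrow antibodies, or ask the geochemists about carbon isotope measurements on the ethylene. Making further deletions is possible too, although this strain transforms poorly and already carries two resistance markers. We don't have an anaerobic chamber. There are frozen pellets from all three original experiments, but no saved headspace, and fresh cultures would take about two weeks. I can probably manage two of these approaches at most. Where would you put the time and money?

I'd put the money into targeted proteomics and ethylene carbon isotopes. Proteomics shows which enzymes are present, while isotope fractionation addresses which is doing the work.

- Send pellets from all three experiments now. Ask for two or three unique peptides each from NifD/K, VnfD/K and AnfD/K, avoiding the similar NifH and VnfH. Comparing amounts between enzymes needs labelled standards. I'd reserve about €1,500, subject to a quote.
- Talk to the geochemists and start cultures this week. Run the mutant in triplicate alongside molybdate-grown wild type and, if obtainable, V-only and Fe-only reference strains. Use one acetylene batch at 10%, save some for its isotope value, and keep conversion to a few percent at most. Ask how much ethylene they need and whether they can separate it from excess acetylene.

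The isotopes distinguish Mo from alternative nitrogenases well, but V from Fe-only poorly. Proteomics covers that gap, which matters because Mo activity plus a little Fe-only activity could mimic your ethane signal. Measure ethane in the same vials and store duplicate headspace samples.

Severely Mo-starved cells given vanadate can also make ethane without either alternative enzyme, possibly by putting FeV cofactor into NifDK, and isotopes may not distinguish this. Try to include an existing ΔvnfDGK ΔanfDGK strain in your medium. If it resembles your mutant and your pellets contain substantial NifDK, soften the attribution to the V enzyme.

If the geochemists can't deliver by week six, submit proteomics with ethane/ethylene ratios calibrated against the reference strains. If proteomics falls through, use RT-qPCR for nifD, vnfD and anfD, although transcripts are weaker evidence. I'd skip antibodies unless they're known to be specific, and new deletions because eight weeks is too tight for this strain.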